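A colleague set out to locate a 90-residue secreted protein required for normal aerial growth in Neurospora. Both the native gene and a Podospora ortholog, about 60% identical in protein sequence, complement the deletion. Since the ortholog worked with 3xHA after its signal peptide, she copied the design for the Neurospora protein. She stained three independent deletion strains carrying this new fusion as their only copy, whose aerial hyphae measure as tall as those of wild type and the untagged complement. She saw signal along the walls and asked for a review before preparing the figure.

A hasty verdict would reject these images because the design was borrowed from another species, and would send her back to cloning for nothing. That objection applies when an ortholog's tolerance is the only evidence that a fusion works. The same tag can spare one small protein and inactivate its counterpart, and the inactive fusion may still reach the right compartment.

Her strains, though, have no other copy of the gene and grow to normal height. The very protein she stained, with that tag in that position, has passed the functional test. She should finish the localization in the ordinary way.

1. Present the height measurements for all three lines beside wild type, the deletion and the untagged complement, so that readers can judge the rescue.
2. Run an anti-HA western blot on wall extracts and culture medium. Look for intact fusion of about the expected size, since staining follows the epitope whether or not it remains on the whole protein.
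3. Stain the untagged complement in parallel, and include a sample without primary antibody. Fungal walls can fluoresce and can bind antibodies nonspecifically.
4. Counterstain the wall, and image all samples at the same age with the same microscope settings. Examine several fields from each line.
5. Support the assignment by fractionation, with compartment markers and a cytosolic protein to reveal rupture, because light microscopy separates wall from plasma membrane poorly. Include wild type if an antibody to the protein itself is available.
6. Report the pattern as that of a complementing fusion of the native protein, stating the tag, its position and the promoter.

She needs no further tags or insertion sites, and the Podospora fusion need not stand in for her protein. Provided the routine controls are clean, the figure can go ahead with the strains she has.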